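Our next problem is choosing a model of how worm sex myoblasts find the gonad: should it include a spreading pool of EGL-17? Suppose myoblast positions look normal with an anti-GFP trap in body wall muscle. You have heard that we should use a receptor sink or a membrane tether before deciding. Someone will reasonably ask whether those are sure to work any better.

For these cells, yes, both work, though to different degrees. The muscle Morphotrap does not visibly capture YPET-tagged EGL-17, so its normal positions cannot choose your model. The receptor EGL-15(5a), expressed in that muscle, does collect the ligand. Depletion is partial, so expect about half the myoblasts to be misplaced, and even the others contain less ligand. Tethering endogenous EGL-17 disrupts migration in essentially all of them. Pair it with the control showing that tethered ligand still acts from muscles touching the myoblasts. Keep the spreading pool in your model, and treat the sink as reduced dispersal and the tether as blocked dispersal.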